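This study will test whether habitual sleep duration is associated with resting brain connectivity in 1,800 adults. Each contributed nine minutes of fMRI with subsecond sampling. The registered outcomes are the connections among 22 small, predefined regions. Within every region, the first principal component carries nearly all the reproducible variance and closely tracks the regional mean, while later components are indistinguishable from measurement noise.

We will analyse the 22 regional means as registered. Moving to 100–150 stochastic PROFUMO modes is useful when broad networks contain several temporally distinct signals, whose merger can generate misleading edges. Our regions each contain one reproducible signal, leaving no subcomponents for additional modes to recover.

For each participant, we will estimate partial correlations with a Tikhonov parameter of 0.01 and apply the Fisher transformation. Each edge will be regressed on sleep duration, adjusting for age, sex and head motion, with the false discovery rate controlled across all 231 edges.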